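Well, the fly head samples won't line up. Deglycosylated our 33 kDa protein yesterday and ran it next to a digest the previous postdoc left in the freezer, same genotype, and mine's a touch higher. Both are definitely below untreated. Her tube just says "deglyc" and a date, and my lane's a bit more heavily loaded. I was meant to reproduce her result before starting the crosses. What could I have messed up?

Quite possibly nothing, since both samples show the drop from untreated. Unequal loading can cause a slight offset, especially if the buffers differ. You may also have used different enzymes. Endo H leaves one GlcNAc per site, whereas PNGase F removes the whole glycan, and even one sugar can sometimes show at 33 kDa. If you used Endo H and she used PNGase F, both digests could be complete. Check yours, and look up the tube's date in her notebook or message her.

Rerun yours at full, half and quarter load, with hers in between and untreated alongside. Match the volumes and sample buffer, add fresh reductant to both, and use the middle lanes of a 12% gel. Include a lane with the two mixed at similar signal. One tight band there means you've reproduced her result and can start the crosses.

If the mix gives a doublet, digest fresh extract with each enzyme separately and run both beside the old digests. If Endo H matches yours and PNGase F matches hers, that very likely explains it. Your digest may instead be incomplete, so use half the extract and fresh enzyme overnight at 37 °C, making sure you add NP-40 to 1% after SDS denaturation for PNGase F. If hers is still lower, she may have used a cocktail, or her sample could have been clipped by proteases.

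If her method can't be traced, a reproducible shift against your own mock digest is a better basis for going ahead than that tube. Start collecting virgins meanwhile.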